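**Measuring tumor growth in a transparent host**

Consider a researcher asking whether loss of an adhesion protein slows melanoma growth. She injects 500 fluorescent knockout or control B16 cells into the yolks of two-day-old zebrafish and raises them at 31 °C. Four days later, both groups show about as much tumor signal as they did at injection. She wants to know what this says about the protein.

Equal endpoints can conceal different histories. Her grafts may never have grown, since yolk can be a poor site for otherwise vigorous cells. Alternatively, they may have grown and regressed. B16 can gain roughly 70% in three days, and its tumor-repopulating fraction can more than double, before an abrupt loss between 5 and 6 days post-fertilization. Dexamethasone can block this loss, implicating host defenses, although its broad effects leave the mechanism uncertain.

No one trajectory holds in every laboratory, so she must determine hers. She should repeat the injections in both yolk and perivitelline space at one temperature and follow each larva daily. Burden is calculated over all tumor deposits:

B = Σ(projected area × mean fluorescence intensity).

After confirming proportionality to cell number, she plots 100 × B(t)/B(0) against larval age and days since injection. If a peak emerges, she fixes its day for the definitive experiment. Comparing B(peak)/B(0) between genotypes then tests net growth, while B(final)/B(peak) tests persistence. If none emerges, B(final)/B(0) is the appropriate summary.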